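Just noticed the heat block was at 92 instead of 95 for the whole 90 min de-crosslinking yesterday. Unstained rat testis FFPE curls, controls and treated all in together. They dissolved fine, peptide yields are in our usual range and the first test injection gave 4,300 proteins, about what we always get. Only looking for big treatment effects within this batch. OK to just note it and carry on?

Yes, note it and carry on. Ninety minutes at 92 °C is well within the range used for FFPE de-crosslinking, where working protocols run from about 80 to 100 °C. A few degrees is also about the difference you can get between a block's display and the liquid inside the tube.

Your results already cover the things that would have suffered. Inadequate heating would show up as undissolved tissue, low peptide yields or fewer identifications, and you have none of those. Controls and treated samples also shared the same conditions, so any slight difference in crosslink reversal applies to both groups and is very unlikely to create or hide a large treatment effect. I wouldn't reheat anything or spend more curls repeating it.

For the record, something like "De-crosslinked at 92 °C for 90 min instead of 95 °C, all samples together, yields and test injection within the usual range" is enough. Put the actual temperature in the methods, then run the rest with your normal load and search settings, with controls and treated samples randomised through the queue.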